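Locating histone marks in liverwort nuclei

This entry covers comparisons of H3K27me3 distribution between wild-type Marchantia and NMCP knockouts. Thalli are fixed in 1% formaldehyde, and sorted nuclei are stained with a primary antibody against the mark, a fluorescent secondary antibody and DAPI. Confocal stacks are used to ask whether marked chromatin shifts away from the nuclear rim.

1. Keep the usual 1% fixation. Dropping to 0.1% is appropriate for DNA FISH, where routine crosslinking can abolish hybridization signal in these knockouts. This assay detects a protein, needs no DNA hybridization and can be run at 1%.
2. Fix and stain both genotypes together, so that handling differences do not resemble a phenotype.
3. Include a slide without primary antibody to establish background.
4. Image with identical settings and compare intensity in concentric shells of equal volume, which allows for differences in nuclear size.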